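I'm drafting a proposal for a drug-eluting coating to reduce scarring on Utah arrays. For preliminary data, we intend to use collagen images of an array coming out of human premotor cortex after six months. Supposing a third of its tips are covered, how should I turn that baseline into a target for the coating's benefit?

Establish what that third represents first. Collagen on tips from human cortex can include pre-existing pia, which would inflate your scarring baseline. Use second-harmonic imaging to trace vessels on the uncleaned array, then look for the same paths in the photograph taken before implantation. A match demonstrates pia, though scar may be there too. Review those electrodes' recordings before blaming insertion instead, since large spikes are evidence of penetration. Present matched tissue as containing pia and the rest as unidentified collagen-rich tissue, and don't base the target on raw coverage.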